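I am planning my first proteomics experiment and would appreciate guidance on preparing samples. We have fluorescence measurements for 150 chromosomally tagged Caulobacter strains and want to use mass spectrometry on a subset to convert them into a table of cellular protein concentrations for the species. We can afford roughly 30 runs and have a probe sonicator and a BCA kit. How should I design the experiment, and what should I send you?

I would spend most of the runs on wild-type cells, because each run measures many of your 150 proteins at once. Use two for a pilot, twelve for six independent cultures injected twice, and twelve for four tagged strains in triplicate, covering unrelated proteins across your brightness range. Keep four spare.

Even a scarless tag can lower abundance, and a shared loss still leaves a good correlation. Whether yours does in Caulobacter needs checking, so grow those four alongside wild type and calculate tagged-to-wild-type ratios from shared native peptides, normalized to the bulk proteome.

Absolute amounts need standards. Choose 10 to 15 proteins from dim to bright and order two or three quantified heavy peptides for each, plus some for the tag. Fit wild-type copies per cell against background-corrected fluorescence to convert the rest, which absorbs any shared loss. If the four ratios disagree, favour direct wild-type measurements and flag converted values as estimates. Label-free iBAQ with a protein standard mix is cheaper if roughly twofold errors are acceptable.

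Grow cultures exactly as for imaging, and measure cell counts and volumes, since concentrations depend on both. Harvest 10 mL at an OD660 near 0.3, wash twice in cold M2 salts, and freeze a spare pellet. Lyse in 300 µL of 2% SDS, 50 mM Tris pH 8, heat at 95°C for five minutes, and sonicate in short pulses until no longer viscous. Leave out DTT, which interferes with BCA.

Please confirm the buffer before preparing everything, then send about 50 to 100 µg per sample on dry ice. Include protein concentrations, cell equivalents, your target list, the tag sequence and strain background. Label the final table with strain and growth conditions, as the values depend on both.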